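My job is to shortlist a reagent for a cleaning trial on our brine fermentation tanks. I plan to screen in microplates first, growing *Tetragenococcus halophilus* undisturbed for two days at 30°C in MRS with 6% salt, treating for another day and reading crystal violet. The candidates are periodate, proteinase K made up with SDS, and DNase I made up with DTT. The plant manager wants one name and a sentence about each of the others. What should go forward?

I should make DNase I the lead candidate, since it is the one that lowers staining in these biofilms. Each of its wells gets 10 µl of stock, at 1 mg/ml in 0.1 M Tris with 1 mM DTT, for 24 hours.

A shared Tris control would leave me crediting enzymes with whatever their additives do. I'll pair every candidate with its own full buffer, including DTT or SDS as appropriate, and compare blank-corrected readings within each pair.

Converting those readings straight into cleaning efficiency would mislead the manager. With 10 µl of 100 mM periodate, or of 1 mg/ml proteinase K containing SDS, the signal goes up. Crystal violet responds to the dye-binding capacity of the residue as well as its quantity, so I can't tell her that those two encourage fouling, or that the deposit lacks sugar or protein.

Nor can I promise removal from paler wells. The controls keep building biofilm throughout treatment, and DNase I might just slow that buildup. I'll nominate it on the grounds of reduced staining in plates and use the equipment trial to judge cleaning.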